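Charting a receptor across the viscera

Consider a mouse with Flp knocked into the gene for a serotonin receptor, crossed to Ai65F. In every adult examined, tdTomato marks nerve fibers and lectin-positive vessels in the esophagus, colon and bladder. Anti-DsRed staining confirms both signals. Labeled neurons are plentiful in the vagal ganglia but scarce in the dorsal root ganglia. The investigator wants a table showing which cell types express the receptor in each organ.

The table cannot be copied straight from the images. Ai65F has its own promoter and can produce tdTomato in vessels of the gut, bladder and trachea without Flp. Because the protein is real, it stains with antibody and recurs between animals. Such vessels should be considered probable background while the following steps are completed.

1. Collect every organ in the table from mice carrying only the reporter, matching copy number, staining and exposure. This step matters most, and one clean organ cannot stand in for another.

2. Compare the genotypes one cell type at a time. A nerve may require Flp even when the adjacent vessel does not.

3. Leave shared labeling out of the table, explaining that it also occurred without Flp. Any claim of expression in those cells needs independent support, such as in situ hybridization.

4. Reserve developmental explanations for labeling that requires Flp. Red cells without adult transcript fit background as readily as past expression.

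5. Test labeled and unlabeled cells from each tissue for transcript or agonist responses. Predictive value is the number of double-positive cells divided by all labeled cells. Sensitivity is the same number divided by all assay-positive cells. A cross can capture most expressing neurons in one ganglion and miss most in another, so enter "absent" on the strength of missing label only where sensitivity is known to be high.

6. Where label is scarce, repeat the functional test in intact tissue to exclude culture artifacts, and try another reporter. Continued scarcity points to the driver. Making the driver homozygous might help, but this remedy is untested.

The evidence for vascular background is qualitative and narrow, and its mechanism is unknown. Other reporters may behave differently. If matched controls have unlabeled vessels, pursue the vascular signal as driver-dependent.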